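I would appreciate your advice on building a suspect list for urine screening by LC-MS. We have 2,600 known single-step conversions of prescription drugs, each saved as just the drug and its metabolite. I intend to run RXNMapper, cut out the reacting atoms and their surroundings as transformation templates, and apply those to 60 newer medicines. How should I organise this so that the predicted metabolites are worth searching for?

A quick run could give you hydroxylation templates that also require a distant carbonyl, and so miss ordinary metabolites of your new medicines. Because the oxygen donor is absent from your records, RXNMapper may recruit the drug's own oxygen for the new hydroxyl. The invented changes then become part of the template.

Settle the reaction centres first. After standardising charges and tautomers, align with maximum common substructure and leave added atoms without a source. LocalMapper is about equally reliable, while RXNMapper is likely to fall 15 to 20 points behind on exactly correct sites. Anchor additions on the atom gaining a neighbour, dealkylations on the departing carbon and ester hydrolyses on the carbonyl carbon. Include symmetry equivalents, and manually review pairs where neither molecule contains the other.

Neither the size of that gap nor its cause is settled, so annotate about 140 random conversions by hand. Report exact, partial and neighbour-only agreement individually, since mere overlap passes oversized centres. Check the partial cases for recruited atoms, and then extract your templates.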